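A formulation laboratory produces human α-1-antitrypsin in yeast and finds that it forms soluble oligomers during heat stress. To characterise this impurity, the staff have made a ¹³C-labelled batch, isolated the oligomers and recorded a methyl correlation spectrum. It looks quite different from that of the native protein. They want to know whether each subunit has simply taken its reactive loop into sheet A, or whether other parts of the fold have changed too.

The comparison requires a monomer with a fully inserted loop, and the decisive choice is where that loop is cut. Use chymotrypsin, which cleaves the canonical P1–P1′ bond.

Glu-C seems more economical because antitrypsin does not trap it. However, it cuts at P5–P4 and leaves the inserted strand four residues short. Two clusters of methyl groups near the base of sheet A then shift by up to about 0.3 ppm, and a feature of the standard gets reported as heat damage. Neither high thermal stability nor a similar crystal structure excludes this error.

Prepare and use the standard as follows.

1. Set aside ample labelled monomer, since much will be lost as covalent complex. Test a small portion first, because protease activity varies.
2. Combine bovine chymotrypsin with antitrypsin at about 1:1.5 by moles, and leave overnight at 37 °C.
3. Stop the reaction with an inhibitor cocktail covering serine proteases.
4. Separate by anion exchange in 20 mM Tris, pH 8.0, using 0–1 M NaCl. Pool cleaved fractions that show neither complex nor intact monomer on SDS-PAGE, and confirm the cut by mass spectrometry.
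5. Record standard and oligomer in one buffer at one temperature. Both tolerate 328 K, which sharpens the oligomer signals.
6. If assignments are needed, obtain them near 321 K from the more plentiful Glu-C product, which needs no deuteration. Transfer peaks within 0.05 ppm in ¹H first, and accept larger moves only when structurally sensible.
7. Calculate Δδ = √[ΔδH² + (ΔδC/4)²] between oligomer and chymotrypsin product, and map it onto the structure.

Close agreement identifies the subunits as loop-inserted, although it says only indirectly how they are joined. Support is strongest for small, mostly circular, heat-induced polymers, so examine material from other stresses separately.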